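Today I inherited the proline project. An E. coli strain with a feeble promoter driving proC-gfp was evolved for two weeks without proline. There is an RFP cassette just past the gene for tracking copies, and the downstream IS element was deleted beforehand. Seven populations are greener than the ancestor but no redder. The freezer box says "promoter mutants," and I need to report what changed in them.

Cells can become greener without becoming redder by expressing each proC copy more strongly, or by copying proC and leaving RFP behind. Losing the IS element only removed the easiest way to duplicate. Other duplications may still arrive sooner than a useful base change, and proline starvation gives them no reason to include RFP. So I cannot accept the label yet.

What I most need is proC dosage. I will pick bright and ancestral-looking colonies from each population, limiting growth with proline so that arrays have little time to collapse. Then I will run qPCR for proC and a distant single-copy gene, checking that efficiencies are near 100%. Subtracting the ancestor's target-minus-reference Ct from each clone's gives ΔΔCt, and copies equal 2^(−ΔΔCt). Ancestral replicates will show what counts as one.

I will also sequence each promoter and divide the background-corrected GFP fold increase, read in nonselective medium, by copy number. Extra copies and a ratio near one would indicate amplification alone. Clones with neither change stay unassigned, and I will confirm the others by reconstruction or junction sequencing.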